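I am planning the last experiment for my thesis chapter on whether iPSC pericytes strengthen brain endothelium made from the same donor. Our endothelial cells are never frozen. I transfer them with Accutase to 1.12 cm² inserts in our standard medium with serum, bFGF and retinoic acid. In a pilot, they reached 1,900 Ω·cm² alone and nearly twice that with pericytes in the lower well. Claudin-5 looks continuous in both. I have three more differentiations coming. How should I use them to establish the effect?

Use them to find out whether the effect survives a better monoculture control. Your seeding medium lacks ROCK inhibitor, which helps even never-frozen cells settle into a continuous sheet. Leaving it out can cost about half the TEER, and pericytes can recover that amount. Repeating the pilot unchanged could thus give you a reproducible doubling that reflects only recovery from replating. Your claudin-5 images and respectable baseline cannot distinguish these explanations.

1. Harvest each differentiation with 15–20 minutes of Accutase, pool the cells and divide them in two. **Give one half 10 µM Y-27632.** This will be your main comparison, while the untreated half reproduces your pilot.
2. Plate four collagen IV/fibronectin-coated inserts from each half, all at your usual density.
3. At 24 hours, feed both chambers with endothelial medium lacking the drug.
4. Now transfer two inserts from each half into pericyte wells, starting at about one pericyte for every five endothelial cells. Waiting spares the pericytes drug exposure. Do not put them on the endothelial seeding surface, where they can destroy most of the resistance.
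5. Maintain all four groups in endothelial medium and take readings every day for a week. Your TEER is (measured ohms − blank ohms) × 1.12 cm².
6. Present the peak values in Ω·cm², and scale each time course to that differentiation's inhibitor-treated monoculture peak.

Should pericytes lift the untreated cells only to around the treated monoculture's level, while adding nothing to treated cells, your chapter has shown rescue. Should they also raise a strong, steady treated control, you have support for enhancement.

Keep both outcomes open, because this pattern has not been established across donors or pericyte sources. Three differentiations can also miss a small benefit, so word any negative conclusion with care.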